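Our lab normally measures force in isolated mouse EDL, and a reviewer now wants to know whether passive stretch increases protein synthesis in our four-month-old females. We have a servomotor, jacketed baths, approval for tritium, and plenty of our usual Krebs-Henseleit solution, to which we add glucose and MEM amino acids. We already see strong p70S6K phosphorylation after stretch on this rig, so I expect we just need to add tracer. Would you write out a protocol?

You need one change besides the tracer, and it could decide the answer: do the experiment in high-glucose DMEM (25 mM glucose). In your usual solution, stretch can turn on mTOR signaling and yet produce no measurable rise in synthesis. Your existing blots therefore offer no protection against a false negative. Use the complete medium, since it is unknown which of its components makes the difference.

1. Mount each EDL at optimal length, roughly 13.5 mN passive tension, in DMEM at 37 °C gassed with 95% O₂/5% CO₂.
2. Allow 30 minutes of preincubation, and supply fresh medium every 30 minutes throughout.
3. Give one muscle 90 minutes of intermittent 15% stretch. Leave the control at optimal length.
4. For the last 30 minutes, use DMEM with 10 µCi/mL ³H-phenylalanine and an extra 2.3 mM phenylalanine, making 2.7 mM in all. Keep a sample of it.
5. Rinse the muscles three times in ice-cold PBS and homogenize them in 10% trichloroacetic acid. Wash the pellets five times or more.
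6. Dissolve the pellets in 0.15 M NaOH for one hour at 55 °C. Assay protein, and count both the dissolved material and the saved medium.
7. Compute nmol incorporated per mg per hour as (cpm per mg protein)/(medium cpm per nmol phenylalanine × 0.5).

Start with a few animals and verify that stretch raises incorporation, then use the size and scatter of that effect to plan the full cohort. This check matters because the advice on medium rests on limited work from a single group, which does not exclude a slight response in buffer.

Finally, redo the signaling in parallel DMEM-incubated muscles so that the reviewer sees both endpoints under matching conditions. Probe p70S6K Thr389 and 4E-BP1 Ser64, and present total 4E-BP1 separately. Confirm that 150 nM rapamycin eliminates both phosphorylation responses, using resting controls that also receive the drug.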